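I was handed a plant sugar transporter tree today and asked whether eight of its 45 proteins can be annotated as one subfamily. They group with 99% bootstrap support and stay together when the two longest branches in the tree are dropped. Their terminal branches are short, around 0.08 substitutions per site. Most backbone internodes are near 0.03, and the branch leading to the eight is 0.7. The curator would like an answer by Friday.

Short tips and a compressed backbone make me ask what holds these eight together. Slowly evolving proteins can end up in one clade merely because their faster relatives have been drawn together elsewhere. All they share then is ancestral sequence, and dropping a couple of extreme branches would not expose that. If the group sat on a tiny internode, I would rank divergence independently of the tree, strip away the fastest sequences in rounds, and see whether these eight were the leftovers.

But their stem is 0.7, roughly nine times their tips and over twenty times the backbone internodes. They share a large set of changes separating them from everything else. Leftover ancestral similarity would not produce that, so the ranking exercise has no job to do here.

I will proceed normally by inspecting the alignment, refitting under a second substitution model, and varying the taxon sample. If the group holds, I will recommend the subfamily annotation and note that its position along the backbone is a separate question.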